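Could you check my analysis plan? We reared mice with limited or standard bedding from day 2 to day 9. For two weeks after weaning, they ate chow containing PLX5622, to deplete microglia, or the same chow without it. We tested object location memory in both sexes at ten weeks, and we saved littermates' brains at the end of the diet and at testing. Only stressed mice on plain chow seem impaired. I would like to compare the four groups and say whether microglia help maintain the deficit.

The standard analysis crosses stress with depletion and asks whether the deficit shrinks, and it can mislead when the control treatment is itself a challenge. That concern arises when newborns are injected with liposomes. Microglia engulf even empty ones, and the pups also undergo anesthesia and a needle, so clodronate might prevent a deficit that the delivery helped produce. The evidence is limited, and checking it takes saline and uninjected groups under both rearing conditions.

Your mice got their drug in food. The controls met no liposomes, anesthetic or needle, so that second challenge is absent and your four groups are the right ones. Go ahead as follows.

1. Count microglia in the saved brains. Confirm that the diet depleted them under both bedding conditions, and see how far they had returned by testing.

2. Within each diet and sex, subtract the standard-bedding mean from the limited-bedding mean. Account for litter in the model, because littermates shared their rearing.

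3. Subtract the stress effect on plain chow from the stress effect on drug chow, and report this interaction with its confidence interval. This is the decisive comparison. A significant deficit on one diet and a nonsignificant one on the other does not show that they differ.

4. Compare the two diets in normally reared mice. The gap could close because depletion made those animals worse, so confirm that the stressed mice actually improved.

5. If you ran several cohorts, check that the plain-chow deficit appears consistently across them.

If the deficit is clear on plain chow and reliably smaller after depletion, with unstressed mice still performing well, report that the results support a role for microglia in maintaining the effect of early stress. Tie that statement to the period of depletion and the sexes in which it holds. You have no reason to add injection controls.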